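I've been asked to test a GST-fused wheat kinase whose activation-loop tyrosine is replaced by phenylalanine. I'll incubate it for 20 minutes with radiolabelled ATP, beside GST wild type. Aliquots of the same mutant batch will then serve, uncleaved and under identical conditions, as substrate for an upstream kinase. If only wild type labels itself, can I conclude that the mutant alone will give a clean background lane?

I have a mutation and a bulky attachment in one molecule, tested in one format. Attachments can bring interactions of their own, as when a peptide coupled to an antibody makes it bind cells lacking the antibody's target. For unsettled reasons, a mutant like mine can be nearly inactive with GST but active with MBP, while wild type works with both. Calling the tyrosine required would therefore take a second tag and ideally untagged protein.

But that error needs an inference from the fusion to some other form of the kinase, and my question concerns the very material I'm testing. GST may well help to silence it, and the lane would be just as clean. I can draw the conclusion. I'll run the planned test, then use that batch with and without the upstream kinase.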